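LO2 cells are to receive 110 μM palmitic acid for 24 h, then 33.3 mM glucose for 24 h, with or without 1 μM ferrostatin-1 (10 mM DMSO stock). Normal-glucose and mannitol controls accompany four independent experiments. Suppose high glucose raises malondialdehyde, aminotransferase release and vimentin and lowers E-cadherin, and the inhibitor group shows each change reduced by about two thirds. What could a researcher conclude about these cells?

My first question is whether the solvent could be doing the protecting, since DMSO scavenges hydroxyl radicals. The stock is diluted 10,000-fold, leaving 0.01%, or about 1.4 mM. Appreciable scavenging in cells generally takes tens of millimolar or more, and DMSO is poor at stopping the lipid radical chains that ferrostatin-1 intercepts. A matched vehicle is sensible, but I can't see this trace removing two thirds of every change.

I also wonder about osmotic stress, but the rise is only about 9%, and the mannitol group tests it directly. Finally, LO2 is a known HeLa-derived misidentified line, which leaves the internal comparison intact but prevents me from treating these as normal hepatocytes.

Provided mannitol resembles normal glucose, I'd conclude that high glucose causes injury and a mesenchymal-like marker shift in these palmitate-loaded cells, largely through ferrostatin-sensitive lipid peroxidation. The reduced enzyme leakage is consistent with ferroptosis, which I'd confirm with a cell death assay and rescue by an iron chelator. I wouldn't infer that cell death itself drives the marker shift, or that the remaining third needs a separate mechanism, since inhibition may be incomplete.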